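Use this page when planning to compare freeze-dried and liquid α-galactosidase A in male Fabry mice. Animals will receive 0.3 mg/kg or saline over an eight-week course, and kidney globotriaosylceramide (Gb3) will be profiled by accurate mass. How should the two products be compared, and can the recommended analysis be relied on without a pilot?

1. Sum Gb3 with zero, one and two extra hydroxyls separately. Only the first class falls appreciably, for unknown reasons, leaving about half the total.
2. Report every class relative to saline, because equal totals do not establish equivalence. This reasoning and the bookkeeping need no pilot.
3. Confirm the pattern in your own samples, since the evidence is limited.
4. Do not count on better separation of products, which is unproven. If the hydroxylated pool is substantial and unchanged, first try comparing non-hydroxylated sums, accompanied by totals.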